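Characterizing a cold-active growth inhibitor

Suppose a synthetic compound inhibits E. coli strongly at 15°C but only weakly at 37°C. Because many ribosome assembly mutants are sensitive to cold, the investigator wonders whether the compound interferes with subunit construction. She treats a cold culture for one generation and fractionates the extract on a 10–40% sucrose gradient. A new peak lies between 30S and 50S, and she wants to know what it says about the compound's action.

Establish when the particle appears, what it contains and whether it can mature before calling it a precursor. Large-subunit precursors do run near 40S, but a generation in vancomycin at 15°C can put material there too, although that drug acts on the wall. This effect is sparsely documented, and its proposed cause, lysis, is unproven. Its size and its occurrence under other conditions must be checked directly.

Begin by determining the doubling time and each drug's minimum inhibitory concentration (MIC) in the cold. Prepare four cultures containing the compound, vehicle, vancomycin or erythromycin. The last is needed because translation inhibitors can create abnormal particles within an hour, probably by restricting ribosomal protein supply.

Supply [14C]-uridine at the moment of treatment, and measure gradient radioactivity and A260 for all four after roughly 1%, 15% and 100% of a generation. Accumulation within minutes favors an assembly defect, while a peak confined to the final sample could reflect injury. Monitor turbidity and released RNA throughout. Lysis, or a peak in the vancomycin culture, means that the argument must rest on earlier samples.

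Next examine composition. Absolute amounts of 16S and 23S rRNA identify the parent subunit. Primer extension gives the unprocessed share of each, calculated as immature 5′ ends divided by total 5′ ends. Compare equivalent vehicle fractions, since over a third of 16S can be immature in a healthy 30S peak. Mass spectrometry against 15N-labeled ribosomes reveals missing proteins, but both unfinished and degraded particles may lack late binders. Bound factors such as RbfA and DeaD are more telling.

Then remove the drug, add a 1000-fold excess of unlabeled uridine, and follow the label for three hours. It should move from productive precursors into mature particles. A parallel vehicle chase accounts for roughly 30 minutes of residual incorporation.

Finally, a claim of direct inhibition requires intact bulk translation, cell-free translation and ribosomal protein synthesis above the MIC.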